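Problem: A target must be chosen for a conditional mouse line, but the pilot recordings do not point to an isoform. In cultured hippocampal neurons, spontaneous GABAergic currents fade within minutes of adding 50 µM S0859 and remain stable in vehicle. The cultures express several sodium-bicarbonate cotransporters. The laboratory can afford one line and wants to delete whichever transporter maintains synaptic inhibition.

GABA-A currents can vanish in 50 µM S0859 through postsynaptic block, even while glutamatergic currents persist. The pilot therefore does not yet implicate any transporter. Evidence for this block is sparse, so test your own cells before ordering mice. In tetrodotoxin, with chloride and pH controlled, apply isoguvacine at several voltages and calculate the conductance lost, 1 − g_drug/g_baseline. Compare that with vehicle rundown. Then knock down the candidates in culture, verify slower pH recovery, and choose a line on those results. A drug effect that survives deletion does not require the deleted isoform.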